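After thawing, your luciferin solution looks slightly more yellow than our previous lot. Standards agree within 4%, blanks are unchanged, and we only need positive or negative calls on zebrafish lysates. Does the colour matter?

No, not for positive or negative calls. Luciferin solutions are naturally pale yellow, and the shade varies a little with lot, concentration and pH. Oxidation can deepen the colour, but standards within 4% and unchanged blanks show that yours is working, so carry on with your usual cutoff.

To keep it that way:

- Store single-use aliquots in the dark, ideally at −80 °C.
- Include a weak positive on each plate, since borderline samples would be the first to suffer from a loss of sensitivity.

I'd only replace it if it keeps darkening, the standards start falling or the blanks rise.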